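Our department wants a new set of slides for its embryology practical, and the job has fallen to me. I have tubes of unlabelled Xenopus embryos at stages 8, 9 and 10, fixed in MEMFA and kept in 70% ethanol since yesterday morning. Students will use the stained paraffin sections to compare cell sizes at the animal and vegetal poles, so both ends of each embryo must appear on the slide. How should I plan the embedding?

Complete sections arise when wax reaches everywhere, and dense yolk may hold alcohol that excludes it. My instinct is 30 minutes of xylene to avoid brittleness, but overnight clearing reportedly makes these stages cut better. So I will give an hour each in absolute ethanol and isopropanol, **12–16 hours in pure xylene**, and one hour in paraffin at 65°C. The evidence is qualitative and the explanation untested, so I will cut spares first. If their centres crumble, I will suspect incomplete processing before blaming too much xylene.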